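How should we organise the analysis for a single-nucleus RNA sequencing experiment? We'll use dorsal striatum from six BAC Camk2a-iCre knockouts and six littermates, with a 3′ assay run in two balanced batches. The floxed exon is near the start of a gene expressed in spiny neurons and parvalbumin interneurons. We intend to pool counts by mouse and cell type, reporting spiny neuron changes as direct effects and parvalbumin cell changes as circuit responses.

Those headings assign each cell a genotype from its identity. That is only as reliable as the driver's map, which is usually weakest for the least numerous cells. Current promoter activity won't fill the gap, because a cell keeps its deletion long after it stops making the recombinase.

If your parvalbumin cells recombine, the consequences of losing their own gene will be filed as responses to their neighbours, exaggerating the circuit effect. The sequencing may not warn you, since transcripts missing an early exon can still yield 3′ reads.

There is a concrete reason for doubt. This line, commonly regarded as specific to projection neurons, recombines in about 80% of another striatal interneuron class, the cholinergic cells. It can eliminate 80–90% of the nuclei positive for a protein largely confined to them while their density stays normal. Parvalbumin cells need their own measurement, and a normal-sized cluster won't show that they were spared.

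Before fixing the analysis, cross the driver to a Cre reporter and measure the labeled fraction of parvalbumin cells, with choline acetyltransferase staining as a positive comparison. Then test your own locus in both genotypes with an antibody or a probe for the floxed exon. Keep the pooling by mouse, but call the interneuron changes indirect only if those cells retain the gene.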